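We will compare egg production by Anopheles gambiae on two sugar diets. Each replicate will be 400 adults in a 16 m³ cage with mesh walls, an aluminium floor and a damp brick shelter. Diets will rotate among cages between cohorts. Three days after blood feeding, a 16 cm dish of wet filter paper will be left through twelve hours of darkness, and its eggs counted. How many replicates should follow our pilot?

Review: The usual objection, that diet could be confounded with cage, is met by the rotation. My concern is that the measurement relies on animals finding a small collector on a large surface that may look much like it. When they have trouble telling the two apart, the count reflects where they went as well as how much they produced.

Your dish covers well under one percent of the floor. In dark cages of this kind, An. gambiae often lay on the metal, probably because its shine suggests water and the dish is hard to locate. The pilot would then understate production by an unknown amount. If the missing share changes from night to night, it will also distort the variance from which you calculate replication. More cages would not recover those eggs, and an adequate diet could be judged a poor one.

Please settle collection before choosing a sample size. Put the dish beside the bricks before dusk, and keep a dim, cool lamp aimed at it all night, with little spill onto the aluminium. No brightness has been established, so begin with the faintest that picks out the dish, and alternate settings, including no lamp, across comparable collections. Each morning, count eggs in marked, previously cleaned floor patches and scale up to the whole floor. Divide dish eggs by dish plus floor eggs, and adopt the dimmest setting that keeps this fraction high. Then run the pilot with that lighting for both diets, and calculate replicates from its variance.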